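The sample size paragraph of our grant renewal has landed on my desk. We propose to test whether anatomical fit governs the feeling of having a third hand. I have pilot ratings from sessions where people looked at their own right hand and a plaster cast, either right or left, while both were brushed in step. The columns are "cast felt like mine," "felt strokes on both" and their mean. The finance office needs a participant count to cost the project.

What catches my eye is that the control is a wrong-sided cast beside a hand people could see. In that arrangement ownership should drop, while strokes may be felt on both hands much as before. The mean column could therefore understate our effect. Since the required sample scales with 1/dz², an effect shrunk by a third would more than double my request. If I budgeted for ownership and we later tested the mean, we could easily miss the effect instead.

So the calculation and the proposed primary test must both use "cast felt like mine." I'll compute right cast minus left cast for each person and divide the mean difference by its standard deviation to get dz. For a paired t-test with 80% power at a two-sided 0.05 level, n is approximately 7.85/dz² + 2. A planning value of 0.5 would mean 34 people. Pilot estimates wobble, so I'll cost a somewhat smaller effect too.

Double touch goes in as a secondary outcome. There isn't much evidence yet that it ignores side, so I'll inspect its pilot difference and interval before wording that prediction.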